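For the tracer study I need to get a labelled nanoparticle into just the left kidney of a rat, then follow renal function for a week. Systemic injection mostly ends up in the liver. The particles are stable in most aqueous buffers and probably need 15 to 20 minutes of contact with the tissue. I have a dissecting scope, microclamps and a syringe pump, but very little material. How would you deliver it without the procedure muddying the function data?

I'd use a cold, isolated arterial dwell, with the particles in HTK or phosphate-buffered sucrose at 4 °C. Avoid saline or plain PBS, which let cold, ischemic tubules swell. Even brief ischemia with cold saline can impair function for days, though this varies between labs. Check for aggregation first.

Clamp the aorta above and below the left renal artery, cannulate that segment, and flush 1 to 2 mL of the same solution through a small venotomy, with the vein clamped downstream. Infuse about 0.2 mL of particles over a minute, occlude the outflow, and hold for 15 minutes with the kidney cooled and the rat at 37 °C. Wash out, repair and release.

Include vehicle and sham groups, and measure split function, since the right kidney masks injury. Pilot the vehicle against clamping alone to check for flush injury.

If uptake needs warmth, infuse through a fine arterial catheter with blood flowing, accepting some liver spillover. For collecting ducts, try slow retrograde ureteral delivery.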